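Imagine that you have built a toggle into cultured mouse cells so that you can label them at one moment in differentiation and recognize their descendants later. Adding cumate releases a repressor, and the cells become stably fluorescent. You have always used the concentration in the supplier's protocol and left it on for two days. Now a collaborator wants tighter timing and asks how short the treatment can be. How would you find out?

Change the dose and the clock together. Take one, two and a half, five and ten times your usual concentration, and try each from fifteen minutes up to two days. Wash, allow several divisions, and find the shortest harmless treatment that leaves enough cells glowing. Why bother? The supplier's dose was meant for sustained expression and may be far too weak for a pulse. In bacteria, fivefold more inducer can reduce hours to roughly thirty minutes. We cannot assume those numbers for mouse cells, so measure, and always quote time and dose as a pair.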